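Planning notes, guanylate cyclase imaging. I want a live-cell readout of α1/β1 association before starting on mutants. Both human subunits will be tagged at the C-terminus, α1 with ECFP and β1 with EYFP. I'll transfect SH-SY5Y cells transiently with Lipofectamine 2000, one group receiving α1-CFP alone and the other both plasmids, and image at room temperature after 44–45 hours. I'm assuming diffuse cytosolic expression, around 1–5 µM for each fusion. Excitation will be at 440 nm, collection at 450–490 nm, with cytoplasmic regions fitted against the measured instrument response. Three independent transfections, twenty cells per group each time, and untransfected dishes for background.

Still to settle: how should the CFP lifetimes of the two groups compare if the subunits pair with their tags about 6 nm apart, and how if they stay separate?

Pairing should shorten the CFP lifetime. With a Förster radius near 4.9 nm and freely rotating tags, a 6 nm separation gives roughly 23% transfer. A donor-only mean of about 2.5 ns would fall to about 1.9 ns if every donor had a fluorescent partner, or roughly 2.2 ns if half did. Separate subunits should give the same lifetime in both groups.

Could unpaired YFP shorten it just by being nearby? At 1–5 µM, the nearest acceptor is typically some 40–70 nm away, and appreciable bystander transfer in the cytosol needs concentrations approaching millimolar. The tags' own weak dimerisation, with a dissociation constant around 100 µM, would engage only a few percent of donors at most. Neither could mimic a drop of several tenths of a nanosecond.

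The prediction holds. I expect roughly 0.3–0.6 ns shortening if half to all of the donors pair, and essentially none if the subunits stay apart. I'll compare group means across the three transfections.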